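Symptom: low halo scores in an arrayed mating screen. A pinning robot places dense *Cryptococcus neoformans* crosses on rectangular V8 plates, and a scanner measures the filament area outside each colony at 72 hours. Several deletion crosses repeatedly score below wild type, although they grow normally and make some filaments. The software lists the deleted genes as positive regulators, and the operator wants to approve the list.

**Possible cause:** Halo area is a late edge measurement. It can be small when mating is weak, but also when a lost repressor lets filaments emerge by about 8 hours. Rescanning the same plates cannot separate these cases.

**Fix:** Retest the hits by microscopy. Mix partners one to one, equalize counts, and dilute until cells are separated but the control still filaments. Apply each mixture to one end of a slide bearing a thin V8 film, and tilt. Incubate at 26°C in a humid chamber with uniform lighting.

Image the interior at 100–200× around 8–9 hours, when the control should have barely begun, and again at 18 and 44 hours. Compare filaments per cell in equally populated fields. Relabel a gene as a repressor if its deletion starts earlier and makes more interior filaments. Retain the positive label if it starts later and makes fewer.

**Verify:** Findings differ among laboratories, and nobody knows how often the sign flips. Look for an opposite overexpression phenotype, and recalibrate the times for dark incubation or backgrounds other than serotype D.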